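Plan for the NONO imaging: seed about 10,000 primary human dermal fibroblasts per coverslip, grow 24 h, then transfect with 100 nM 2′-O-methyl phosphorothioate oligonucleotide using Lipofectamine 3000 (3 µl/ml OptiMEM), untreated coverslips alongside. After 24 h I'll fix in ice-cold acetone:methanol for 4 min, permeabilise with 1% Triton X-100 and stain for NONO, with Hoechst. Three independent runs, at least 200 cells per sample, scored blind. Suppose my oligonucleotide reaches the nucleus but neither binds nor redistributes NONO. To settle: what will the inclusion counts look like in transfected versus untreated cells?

NONO is normally spread through the nucleoplasm, with a few small, brighter paraspeckles. An inclusion therefore needs to be defined before scoring as a body clearly larger and brighter than those foci. If the oligonucleotide enters the nucleus and leaves NONO alone, it gives the protein no reason to depart from that pattern.

The transfected cells also receive lipid, which the untreated cells don't. Could Lipofectamine alone make NONO clump? It would have to cause enough stress to reorganise a nuclear protein in a sizeable share of the cells still attached at 24 h. At 3 µl/ml it is being used at an ordinary working dose, and cationic lipids act mainly on the plasma membrane and endosomes. Mild stress may shift paraspeckle number or size a little, but that is well short of producing prominent inclusions. Badly affected fibroblasts tend to round up and wash off, and any remaining dying cells can be recognised by their condensed or fragmented Hoechst staining and excluded by the same rule in both groups. The reagent is unlikely to move the counts appreciably.

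Fixation, Triton extraction and staining are shared, so any graininess they introduce will appear in both sets, and blind scoring keeps borderline calls from favouring either. With 200 cells per sample, a background of, say, 2% would mean four positive cells, and anything from roughly one to eight would be ordinary sampling scatter. I should compare the groups across the three runs, treating each run as one replicate.

Inclusion counts should be low, possibly near zero, and about the same in transfected and untreated cells. Both should show diffuse nuclear NONO with normal small paraspeckles and no consistent difference between groups.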